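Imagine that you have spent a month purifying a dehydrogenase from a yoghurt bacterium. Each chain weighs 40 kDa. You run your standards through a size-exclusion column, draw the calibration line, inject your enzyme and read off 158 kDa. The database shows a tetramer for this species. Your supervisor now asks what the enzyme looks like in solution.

An elution volume reports hydrodynamic size, and different masses can share one size. Elongated proteins read high, while compact or dissociating ones read low. Calibration alone can leave you uncertain by about a quarter, so landing near a whole number means little. Your tidy tetramer could be a 240 kDa hexamer.

Doesn't the crystal settle it? Only if it describes your protein under your conditions. Align the two sequences and look for cysteines, because one strain's extra cysteine can link chains into dimers that assemble differently. Run SDS-PAGE with and without reductant. If you see linked dimers, compare native masses with and without DTT. Nobody can tell you reliably how common this is, so check your own sample.

Then weigh the species, ideally by both native mass spectrometry and mass photometry at comparable concentrations. Repeat across a dilution series and after waiting. Proportions that move indicate equilibrium, and a mixture that stays fixed suggests trapping. Finally, tell your supervisor which species you found, for which variant, at what concentration, in what buffer and redox state.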